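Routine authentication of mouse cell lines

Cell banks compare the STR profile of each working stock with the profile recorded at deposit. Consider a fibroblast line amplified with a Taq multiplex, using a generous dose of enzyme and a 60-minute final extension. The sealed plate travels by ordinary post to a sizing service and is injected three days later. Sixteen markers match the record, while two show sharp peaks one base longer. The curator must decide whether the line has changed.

Sharp peaks do not establish that the template differs. Taq can go on working in the post, adding another untemplated base to product that already carries its normal A. At ambient temperature, the longer form can replace the true allele within one to four days, leaving no doublet as a warning. Abundant enzyme and a long final extension both favor this reaction.

The curator should withhold judgment and take these steps.

1. Reamplify the DNA, reducing enzyme and final extension to the least that gives complete A-tailing.
2. Divide the product immediately after cycling. Have one portion sized that day, add EDTA to about 3 mM to a second, ensuring that this covers the magnesium, and leave a third untreated.
3. Post the last two together and compare both with the same-day sizes.

If only the untreated portion lengthens, the difference arose in transit and the fresh profile stands. Future shipments should receive EDTA or three volumes of formamide, or stay frozen at −20°C. Rates are poorly established and depend on the primers and master mix, so repeat the check when either changes.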